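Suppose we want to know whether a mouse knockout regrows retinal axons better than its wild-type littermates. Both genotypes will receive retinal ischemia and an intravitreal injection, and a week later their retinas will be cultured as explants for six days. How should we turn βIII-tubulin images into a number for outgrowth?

Stained area equals axonal area plus whatever labeled glia add. A genotype difference therefore contains a difference in both terms. In adult rats, ischemia plus injection raises tubulin-positive glia from a handful to dozens per explant. Their share of the area is unknown, and mice need checking.

To isolate the axonal term, add GFAP and nuclear stains. Axons lack GFAP but often lie on glia, so subtracting GFAP pixels removes too much. Trace fibers instead. Blind to genotype, count tubulin-positive, GFAP-negative fibers passing 200 µm from the edge around each whole explant, and compare those counts.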